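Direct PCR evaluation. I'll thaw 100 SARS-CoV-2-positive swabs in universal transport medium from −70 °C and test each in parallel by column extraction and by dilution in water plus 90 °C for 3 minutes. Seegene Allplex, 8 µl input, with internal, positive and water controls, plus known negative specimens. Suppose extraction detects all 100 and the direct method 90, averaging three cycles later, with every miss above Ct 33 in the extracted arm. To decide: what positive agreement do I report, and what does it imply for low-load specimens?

Let's start with what the two arms share. We have the same specimens, the same thaw and the same assay, so any loss during storage affects both before they are split. Freezing could nudge weak specimens towards the detection limit, but extraction still finds all 100, and we are comparing against that parallel result. Storage is therefore a poor explanation for ten misses in one arm.

Next we ask whether 8 µl means the same thing on both sides. It doesn't, because a column usually concentrates RNA, while water dilutes it. Three cycles corresponds to roughly eightfold less amplifiable template, which that difference could readily explain, perhaps with some inhibition or heat damage. We needn't correct for it, since these losses belong to the workflow we are evaluating. The average does cover only the 90 specimens detected both ways, so it may understate the penalty. Valid internal controls would argue against gross inhibition in the misses.

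Finally, we ask how well our panel represents future specimens. Here the mix matters, because all the failures sit at the weak end. If 20 specimens were above Ct 33, we detected half of that group, and if only ten were, we detected none. This leaves our overall calculation intact but limits where we can apply it.

We report 90% positive percent agreement with column extraction, 90 of 100, with a Wilson 95% confidence interval of about 83% to 94%. Alongside it, we report that every specimen at Ct 33 or below was detected, and give the detected fraction above 33 with its denominator. The direct method works well for high and moderate loads but loses sensitivity near the detection limit, as a three-cycle delay would predict. Agreement will be lower in populations with more weak positives, so a direct negative cannot exclude a low load, and we should use extraction when detecting those cases matters.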